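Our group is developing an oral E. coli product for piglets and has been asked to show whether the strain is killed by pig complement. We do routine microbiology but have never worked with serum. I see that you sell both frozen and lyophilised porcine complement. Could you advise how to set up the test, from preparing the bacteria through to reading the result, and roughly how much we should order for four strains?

I'd order about 25 mL of frozen complement from one lot, enough for three triplicate runs in two growth media with controls. You need both because E. coli killed after growth in LB can multiply in serum after growth in minimal medium, which may better reflect the gut. Lyophilised suits labs without a −80°C freezer.

1. Thaw on ice and freeze single-use aliquots at −80°C. Heat-inactivate half at 56°C for 30 minutes.
2. Grow your strains and a sensitive K-12 control to mid-log in both LB and M9 with 0.4% glucose (washed starters, essential supplements only). Wash and dilute to 10⁶ CFU/mL in PBS containing calcium and magnesium.
3. Mix 100 µL of bacteria with 100 µL of active or inactivated complement, and incubate at 37°C.
4. Plate tenfold dilutions at 0, 1 and 3 hours, and count after overnight incubation.
5. Calculate survival against time zero. A drop of at least 90% in active complement alone indicates sensitivity, while steady or rising counts indicate resistance. Report both media and judge on the higher survival.

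Pilot with K-12 from both media first, looking for at least 99% killing.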